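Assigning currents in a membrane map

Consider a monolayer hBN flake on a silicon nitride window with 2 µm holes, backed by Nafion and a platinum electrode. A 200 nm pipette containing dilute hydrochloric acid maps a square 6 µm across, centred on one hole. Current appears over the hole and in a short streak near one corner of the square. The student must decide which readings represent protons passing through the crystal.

Lying over solid nitride does not make the streak a leak. Protons may cross at a wrinkle and travel beneath it to a hole, probably in trapped water.

Image the coated sample by atomic force microscopy, extending past that corner to the adjacent holes. If the streak follows a ridge that reaches any hole, count it as likely transport. If it does not, investigate damage or leakage. Take the blank only from flat support away from ridges and rims. Observations of this pathway are few, so check the connection each time.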